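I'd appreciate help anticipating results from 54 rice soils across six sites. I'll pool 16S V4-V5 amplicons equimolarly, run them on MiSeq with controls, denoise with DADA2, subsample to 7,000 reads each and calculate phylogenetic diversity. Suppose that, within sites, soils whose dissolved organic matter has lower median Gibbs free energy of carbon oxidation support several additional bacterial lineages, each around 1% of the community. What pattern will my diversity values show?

Each additional lineage begins as cells in soil and must survive extraction and PCR. Tough walls or primer mismatches could reduce its share, but V4-V5 primers cover bacteria broadly, and even a fivefold loss would leave it detectable. Equimolar pooling preserves proportions within samples, and DADA2 mainly loses very rare variants, provided that the trimmed reads still overlap for merging.

Subsampling discards reads next. A lineage at 1% nevertheless contributes about 70 of 7,000, with a sampling standard deviation near eight. It would have to fall to roughly 0.04% to be missed even one time in twenty. The newcomers also dilute residents by a few percent, which costs some marginal variants, but these often have close relatives in the sample and carry little unique branch length.

Finally, the surviving sequences enter the tree. Faith's phylogenetic diversity counts the branch length present, regardless of abundance, so distinct lineages add their branches in full.

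Within sites, phylogenetic diversity should therefore be higher where median Gibbs free energy is lower, giving a negative relationship. The rise may be modest against a rich soil background and will depend on how distantly related the additions are. Site should be included in the model, since differences between sites could obscure the trend.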